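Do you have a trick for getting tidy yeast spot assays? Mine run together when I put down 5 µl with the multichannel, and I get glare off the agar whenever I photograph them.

Drier plates and smaller spots usually cure the merging. Leave freshly poured plates at room temperature for two or three days, or dry them with the lids off in a flow hood for 20 to 30 minutes, then spot 2.5 to 3 µl. Let refrigerated plates warm up first so that the condensation clears. A test drop should stay compact and soak in within a few minutes. If the agar looks wrinkled, you have dried it too far.

Pour about 25 ml per 90 mm plate on a level bench, and put a printed grid underneath when spotting. Start at an OD600 of about 0.5 and make fivefold or tenfold dilutions in a 96-well plate, mixing just before each pickup because yeast settles quickly. Hold the pipette upright, dispense only to the first stop and touch the drops to the agar, since blowing out causes splatter. Leave the plates where they are until every spot has soaked in. If you need 5 µl, use alternate channels on square plates.

The glare is a reflection of your light source, so move the light out of the camera's line of sight. Take the lid off, put the plate on black velvet or matte card, and turn off the flash and overhead lights. Light it from both sides at a low angle with diffused lamps, and shoot straight down from a stand. The most useful trick is to shoot through a lens-sized hole in a sheet of black card, which hides reflections of the camera, the ceiling and you. Lock the focus, exposure and white balance so that plates are comparable.

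If reflections persist, try a flatbed scanner at 300 to 600 dpi, with the open plate face down and black cloth over it, wiping the glass with ethanol between plates. Take images on both day two and day three, as small growth differences often disappear once the spots fill in.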